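A carbon coating 20 nm thick can be intact before an ionic liquid is deposited and displaced afterwards. Droplets supposedly measuring how the liquid wets carbon then sit on the exposed support.

Likewise, flow can detach membrane bulges from antibiotic-treated bacteria. These stop growing and persist, which probably helps explain why bulges burst later under perfusion than on still pads.

In both, liquid relocates the thing being studied.

**Exercise**

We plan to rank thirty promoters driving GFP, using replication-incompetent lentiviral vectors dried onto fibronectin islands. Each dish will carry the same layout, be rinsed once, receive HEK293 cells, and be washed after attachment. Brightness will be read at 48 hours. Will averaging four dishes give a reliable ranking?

**Solution**

Loosely deposited material faces liquid exchange, so its arrangement may change, and repeats handled alike can share the error. Vector and freshly attached cells match the carbon and bulges; the rinses match the disturbing liquid. A weak promoter beside a strong one may acquire bright cells and rank too high. It has that neighbour in all four dishes, so averaging won't remove the bias.

Fix the seeding first. Rinsing before cells are added or after they attach can increase cross-contamination, whereas unrinsed vector stays largely where printed. The penalty is unmeasured and displacement only a proposed cause. Seed directly, leave for 30 minutes at room temperature, and incubate in the original medium. Print duplicates, and check the fluorescent fraction on vector-free islands before averaging.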